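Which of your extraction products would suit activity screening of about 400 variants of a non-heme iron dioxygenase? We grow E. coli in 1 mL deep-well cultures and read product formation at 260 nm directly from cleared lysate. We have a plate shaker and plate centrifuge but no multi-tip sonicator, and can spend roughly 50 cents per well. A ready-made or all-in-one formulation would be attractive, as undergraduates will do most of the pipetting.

I don't sell products, but I'd use a homemade lysozyme buffer with freezing and thawing. Your 260 nm readout is the deciding factor: Triton and some other detergents absorb there, while the nucleases in all-in-one mixes leave absorbing nucleotides in solution.

Freeze the drained pellets at minus 80°C, thaw, and resuspend in 300 µL of 50 mM Tris pH 7.5 with 0.5 to 1 mg/mL lysozyme. Omit EDTA, which can strip the iron. Shake for 30 to 60 minutes at room temperature, then spin at 3,000 to 4,000 g for 20 minutes. If viscosity hampers pipetting, include a few µg/mL DNase I and 1 mM magnesium chloride. This costs a few cents per well, and students need only add one premixed solution.

For a ready-made option, BugBuster or B-PER at about 100 to 200 µL per pellet may fit your budget, though all-in-one versions cost more. Check current prices, then compare background absorbance and wild-type activity against the lysozyme method before committing. If yours is a fungal catechol dioxygenase, include unfrozen cells in that trial and test any protease inhibitor cocktail before adding it, since freezing or even cOmplete EDTA-free may inactivate the enzyme.

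Any lysate absorbs strongly at 260 nm, so start with 2 to 5 µL of fresh lysate in a 200 µL assay, keep the starting absorbance below about 1, and measure rates. Use UV-transparent plates, since ordinary polystyrene blocks this wavelength, and put wild-type and empty-vector controls on every plate.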